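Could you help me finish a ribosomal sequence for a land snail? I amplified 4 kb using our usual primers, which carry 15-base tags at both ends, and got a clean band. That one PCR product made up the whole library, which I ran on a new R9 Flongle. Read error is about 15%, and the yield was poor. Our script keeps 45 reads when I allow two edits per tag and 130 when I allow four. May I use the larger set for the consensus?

Yes, use the larger set. Generous tag matching does harm when noisy reads from several specimens share a pool, because some land under the wrong name and corrupt that specimen's consensus. Your library held a single product and the flow cell was new, so there is no second specimen to draw reads from. You can even skip assignment by tag.

Here is how I would proceed.

1. Start from all the basecalled reads, and keep those of acceptable quality and close to 4 kb.
2. Orient them, and trim off adapters, tags and primers.
3. Cluster them or search them against reference sequences. Broad ribosomal primers can amplify fungi or the snail's last meal, and those products would carry the same tags at any tolerance. Keep the snail reads.
4. Make a draft consensus and polish it with the retained reads.
5. Map the reads back and inspect doubtful positions, particularly indels and homopolymers.

With 100 or more good reads, error of a few tenths of a percent or less is a reasonable expectation. Confirm any critical position by Sanger sequencing.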